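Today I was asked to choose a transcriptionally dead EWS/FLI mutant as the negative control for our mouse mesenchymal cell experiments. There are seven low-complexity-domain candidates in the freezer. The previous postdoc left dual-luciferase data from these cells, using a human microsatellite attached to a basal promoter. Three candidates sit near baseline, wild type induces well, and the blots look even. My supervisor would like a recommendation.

I am tempted to pick the lowest bar, but it only tells me that the repeat alone is insufficient for that protein. Such a mutant can match wild type on the native promoter and still activate some endogenous genes, which would spoil my negative control. Changing the repeat length is no dependable remedy.

I'll run all seven on the existing reporter and on about 1.6 kb of human NR0B1 promoter with the same repeat allele and its start site. Repeat-free copies will test dependence on the microsatellite. I need wild type, empty vector and an EWS-domain deletion alongside, at comparable protein levels.

F is firefly/Renilla divided by the empty-vector ratio, and I'll calculate (F_mutant − 1)/(F_wild-type − 1) for each reporter without averaging them. Only candidates within the deletion's replicate range on both will qualify. Any that work on just one are context-dependent.

The evidence behind this concern is slim and may not transfer to mouse cells. I'll therefore compare my choice with wild type and empty vector by RNA sequencing before trusting it, and test transformation separately.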